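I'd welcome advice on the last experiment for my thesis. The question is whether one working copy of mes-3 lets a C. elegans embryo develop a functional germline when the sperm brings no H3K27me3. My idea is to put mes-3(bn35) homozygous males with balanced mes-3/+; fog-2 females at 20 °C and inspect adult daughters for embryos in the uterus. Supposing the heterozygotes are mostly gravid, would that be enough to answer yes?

It would not, because one working copy fails to protect most daughters when the mother is mes-3/+; fem-2(ts). In that cross, homozygous fathers give around three sterile heterozygotes in every four. The effect is reported to need fem-2(ts) as well as maternal heterozygosity, and whether fog-2 can stand in is unsettled.

Add the known cross as your positive control. Grow mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C, put L4 hermaphrodites at 24 °C, and collect feminized GFP-positive animals from the next generation. Mate them to males of the same stock grown at 15 °C, using first-generation GFP-negative homozygotes on some plates and heterozygotes on others.

Raise your fog-2 mothers at 24 °C too, and mate them at the same age to both kinds of male. Let every brood develop at 15 °C, then compare paternal groups separately for homozygous and heterozygous daughters.

Keep your strain if it also shows heavy sterility only from homozygous fathers. If only the fem-2 cross does, report the dependence on maternal background and base the chapter on that cross.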